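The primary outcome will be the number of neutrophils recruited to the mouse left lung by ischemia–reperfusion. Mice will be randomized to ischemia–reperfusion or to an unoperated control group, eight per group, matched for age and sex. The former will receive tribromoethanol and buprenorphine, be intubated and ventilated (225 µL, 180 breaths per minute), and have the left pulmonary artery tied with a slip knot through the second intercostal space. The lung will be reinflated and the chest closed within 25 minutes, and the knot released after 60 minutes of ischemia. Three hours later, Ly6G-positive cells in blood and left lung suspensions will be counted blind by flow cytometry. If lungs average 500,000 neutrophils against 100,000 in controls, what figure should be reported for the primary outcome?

No figure for recruitment by ischemia–reperfusion itself can be reported from these two groups. The difference of 400,000 neutrophils per left lung, a fivefold increase, should be reported with its confidence interval as the effect of the whole operation, including ischemia–reperfusion.

The controls receive no anesthesia, intubation, ventilation or thoracotomy, and their lungs are never handled or reinflated. Could those steps account for a meaningful share of the difference? They could. Surgical injury mobilizes neutrophils from the marrow within hours, activated neutrophils lodge readily in pulmonary capillaries, and handling and re-expansion inflame the very lung being counted. The roughly four hours before collection are ample for these responses. All of them push the count upward in the operated group alone, and neither randomization nor blinding removes them. Blood counts may reveal systemic neutrophilia but cannot correct for local injury.

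We will therefore add a randomized sham group of eight mice, matched for age and sex. They will receive the same drugs, ventilation, thoracotomy and lung handling, with the suture passed around the artery but left untied, and will be sampled at the same time after surgery.

The primary outcome will be the ischemia–reperfusion mean minus the sham mean. For illustration, shams averaging 150,000 would put it at 350,000, whereas shams averaging 400,000 would put it at only 100,000. The unoperated mice will be kept to show how much the surgery alone contributes.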